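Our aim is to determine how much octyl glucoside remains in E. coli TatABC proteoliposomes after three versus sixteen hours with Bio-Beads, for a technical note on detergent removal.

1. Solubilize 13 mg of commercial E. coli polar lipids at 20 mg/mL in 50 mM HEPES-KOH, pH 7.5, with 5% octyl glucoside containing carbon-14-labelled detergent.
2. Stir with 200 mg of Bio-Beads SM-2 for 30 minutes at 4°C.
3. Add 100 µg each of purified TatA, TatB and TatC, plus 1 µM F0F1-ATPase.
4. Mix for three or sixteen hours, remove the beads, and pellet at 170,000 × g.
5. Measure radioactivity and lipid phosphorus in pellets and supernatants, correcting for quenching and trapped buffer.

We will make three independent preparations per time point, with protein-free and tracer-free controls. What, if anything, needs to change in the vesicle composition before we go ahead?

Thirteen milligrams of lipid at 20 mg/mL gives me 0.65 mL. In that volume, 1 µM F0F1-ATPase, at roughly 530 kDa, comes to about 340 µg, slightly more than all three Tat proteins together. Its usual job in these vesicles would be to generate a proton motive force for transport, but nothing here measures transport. Could its presence distort the detergent measurement? That would matter if protein made up much of the vesicle mass, or if you wanted to assign bound detergent specifically to Tat. Here all the protein together comes to about 0.64 mg against 13 mg of lipid, and the same mixture is used at both times. Lipid should govern retention, and your controls without protein will show any sizeable departure.

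Nor do I see anything to add. In a transport assay you would need vesicles that hold a proton gradient and contain everything the translocase requires. You are counting labelled detergent per lipid phosphorus, which works whether or not Tat is active, and quenching and trapped buffer are already corrected for. The beads may approach capacity with about 33 mg of detergent, but your supernatant counts will show what they leave behind, and that is a valid result for this protocol.

I would leave the vesicle composition as written and go ahead with three independent preparations at each time point.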